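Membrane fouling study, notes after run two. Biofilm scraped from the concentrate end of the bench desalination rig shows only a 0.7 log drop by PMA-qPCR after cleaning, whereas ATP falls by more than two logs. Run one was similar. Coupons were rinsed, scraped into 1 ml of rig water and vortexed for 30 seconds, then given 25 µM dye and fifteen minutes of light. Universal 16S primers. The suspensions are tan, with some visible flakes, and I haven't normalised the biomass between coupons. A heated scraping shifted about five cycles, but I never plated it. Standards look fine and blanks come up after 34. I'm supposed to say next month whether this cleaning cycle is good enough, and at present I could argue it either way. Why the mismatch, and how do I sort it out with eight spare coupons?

Most likely PMA-qPCR is underestimating the kill, because flakes and tan matrix shield dead-cell DNA from dye and light. Your heated control shifted only about 1.5 logs, so, assuming it was dead, the assay couldn't show a two-log drop. Alternatively, the cleaner may kill without rupturing membranes, or ATP may overstate the kill because residue inhibits luciferase or survivors are depleted.

Use two coupons to fix the method. Scrape into sterile saline matched to the rig, disperse with brief bath sonication, and compare neat and tenfold diluted suspensions at 25 and 50 µM PMA, mixing during illumination. Include unheated and heated portions, and plate both. Aim for at least ten cycles of shift in the killed material, without dispersal reducing live counts. If the shift stays small and your amplicon is short, try 500 to 600 bp, which bound dye is more likely to block. Strong brine also weakens PMA, so if your concentrate is well above seawater salinity, try less salt during dye treatment, checking that live counts hold.

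Split the other six into three cleaned and three uncleaned, paired by position. Neutralise the cleaner, scrape equal areas and match turbidity before adding dye. Measure ATP, qPCR with and without PMA, and colonies on salt-matched R2A, all per square centimetre. Spike in ATP standard to check for quenching.

If plates and ATP both fall two logs, trust them over PMA. If plates agree with PMA, you have survivors. Agree the pass mark beforehand, and include flux or pressure-drop recovery, because dead biofilm still fouls membranes.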